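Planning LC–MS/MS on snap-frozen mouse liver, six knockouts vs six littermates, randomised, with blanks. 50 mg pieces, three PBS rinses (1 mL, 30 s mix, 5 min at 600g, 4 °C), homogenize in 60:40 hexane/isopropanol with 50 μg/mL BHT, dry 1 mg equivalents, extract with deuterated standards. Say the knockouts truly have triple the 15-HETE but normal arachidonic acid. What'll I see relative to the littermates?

The step I'd think about is the rinsing, because it comes before the deuterated standards, so they can't correct for anything that washes out. Thawed tissue is leaky, and you might wonder whether three rinses would keep drawing out free arachidonic acid and 15-HETE.

That would require them to move readily from the tissue into saline. Both are lipophilic and stay mostly in membranes, fat droplets and binding proteins, and your PBS contains no albumin or detergent to pull them out. You're also rinsing whole 50 mg pieces, cold, for under 20 minutes in total, which allows little diffusion from the interior. What comes off should mainly be blood and material from the cut surfaces. Being more polar, 15-HETE may lose a little more than arachidonic acid, but you're comparing each compound with itself across identically treated groups. Even a 20% loss would turn 3 versus 1 into 2.4 versus 0.8, which is still threefold. I'd keep the rinses as planned.

After that, hexane/isopropanol recovers both compounds, BHT limits artefactual HETE formation by autoxidation, and the standards correct for the final extraction and ion suppression. Six mice per group should be enough to resolve a difference this large against ordinary biological scatter.

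You should see about three times as much 15-HETE per milligram of liver in the knockouts, with arachidonic acid about the same as in the littermates.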